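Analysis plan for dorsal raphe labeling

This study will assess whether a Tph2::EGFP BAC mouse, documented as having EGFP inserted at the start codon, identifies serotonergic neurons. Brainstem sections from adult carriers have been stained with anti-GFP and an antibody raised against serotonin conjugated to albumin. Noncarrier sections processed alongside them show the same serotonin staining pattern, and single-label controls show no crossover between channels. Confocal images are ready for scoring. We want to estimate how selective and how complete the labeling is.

We will use direct double-label counts. Such counts can be circular when a reporter retains an in-frame fragment of the native protein and the validating antibody recognizes that fragment. Here the antibody detects serotonin, a small molecule that the transgene cannot encode. Even if some TPH2 residues remained attached to EGFP, they would not supply its epitope. The two stains are therefore separate measurements, and this analysis requires neither junction sequencing nor a fusion expression test.

An observer will mark cell bodies in each channel with the other channel hidden, using single optical planes at matched levels of the raphe. Thresholds will be fixed against background before scoring, and weakly stained cells above threshold will be included.

Selectivity will be the number of double-positive cells divided by the number of GFP-positive cells. Completeness will be the number of double-positive cells divided by the number of serotonin-positive cells. We will calculate both for each mouse and report their means and variation across mice. High values will be read as evidence of faithful labeling in the adult dorsal raphe.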